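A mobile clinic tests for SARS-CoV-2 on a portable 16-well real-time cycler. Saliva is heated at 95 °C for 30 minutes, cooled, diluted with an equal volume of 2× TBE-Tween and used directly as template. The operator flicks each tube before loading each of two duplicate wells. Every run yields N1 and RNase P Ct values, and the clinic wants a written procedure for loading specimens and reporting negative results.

Each Ct from a direct saliva test arises from a reaction that receives viral RNA along with whatever else enters the tip. Flicking seems to promise matching duplicates, but it lifts particulates that probably inhibit the reaction. The resulting delay can push a positive specimen past the cutoff. At full efficiency, seven extra cycles resemble a loss of more than a hundredfold.

Complete all mixing when the buffer is added. Stand the tubes upright at room temperature for at least five minutes, with the vehicle parked. Transfer 5 µL of upper liquid into 15 µL of master mix, keeping clear of the sediment. Do not flick between wells, and let any disturbed tube settle again.

Some specimens will still lose viral signal while RNase P amplifies normally. A separately spiked aliquot tests for interference more directly. If that spike fails, or infection remains suspected, extract RNA or collect a swab.

Experience with settling varies among laboratories. Check it on this cycler by spiking a few dozen individual negative salivas with inactivated virus before heating, then comparing detection and Ct values mixed and settled.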